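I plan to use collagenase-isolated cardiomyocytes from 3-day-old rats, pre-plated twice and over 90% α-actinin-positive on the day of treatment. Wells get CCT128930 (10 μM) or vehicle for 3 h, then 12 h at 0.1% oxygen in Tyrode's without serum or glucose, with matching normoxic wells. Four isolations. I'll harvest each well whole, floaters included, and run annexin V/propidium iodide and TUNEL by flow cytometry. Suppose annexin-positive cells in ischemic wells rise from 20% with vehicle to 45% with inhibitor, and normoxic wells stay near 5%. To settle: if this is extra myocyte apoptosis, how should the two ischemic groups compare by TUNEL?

Let's start with what each stain sees. Annexin V binds phosphatidylserine, whether it has flipped outward during apoptosis or become reachable through a broken membrane. TUNEL labels DNA ends, which accumulate when apoptotic nucleases cut chromatin. Neither identifies the cell type, so we should ask what else could supply our extra 25 percentage points.

Could it be fibroblasts? We start with under 10% non-myocytes, and they have little chance to expand in 15 hours, most of it without serum, glucose or oxygen. Even if every one survived with vehicle and died with inhibitor, we would gain only about 10 points. To explain the whole rise, they would have to make up a quarter of the recovered cells. Since we collect whole wells, floaters included, that much enrichment is implausible. They may contribute, but most of the increase must be myocytes.

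Could it be membrane damage? Energy-starved myocytes can become necrotic, and harvesting can tear them. The 5% normoxic background argues against rough handling or general drug toxicity, though ischemic cells may be more fragile. Propidium iodide helps us here. If there were no extra apoptosis, the added annexin-positive cells would be almost all PI-positive, with a weaker or absent TUNEL shift. Necrotic DNA can also label, so we read TUNEL alongside the annexin-positive, PI-negative population.

So if this is extra myocyte apoptosis, we expect clearly more TUNEL-positive cells in ischemic wells with inhibitor than with vehicle, roughly twice as many, with both normoxic groups staying low. The percentages may fall below 45% and 20%, because DNA fragmentation generally follows phosphatidylserine exposure. That TUNEL rise, together with more annexin-positive, PI-negative cells, would support the reading that CCT128930 increases myocyte apoptosis during simulated ischemia.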